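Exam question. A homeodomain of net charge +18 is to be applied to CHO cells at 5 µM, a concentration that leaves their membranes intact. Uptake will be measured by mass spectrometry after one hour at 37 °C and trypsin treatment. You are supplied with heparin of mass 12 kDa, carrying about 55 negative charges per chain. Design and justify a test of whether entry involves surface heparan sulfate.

Model answer. Leakage through damaged membranes, the familiar concern with cationic proteins, is excluded at the stated concentration. What complicates the design is that the soluble mimic of the receptor is multivalent. Where ligand exceeds the available sites, a mimic can cluster it, and clusters may enter cells more efficiently than free ligand.

Each chain should bind about 55/18, or three, proteins. Sites therefore equal protein at 1.7 µM heparin, which is 20 µg/mL. A single dose below this could increase the signal and prompt a false rejection of heparan sulfate involvement.

The design must allow for heparin enhancing uptake severalfold, probably through endocytosis of large complexes. Since low doses sometimes inhibit instead, the ratio serves only to position a series: 0, 2, 7, 20, 60 and 120 µg/mL. Competition is judged at 60 and above, where there is at least one chain per protein. Protein alone and the low and high mixtures are sized by light scattering and applied unfiltered. An increase is assigned to aggregate endocytosis if it coincides with particles, is lost with a 20-residue fragment, and turns into inhibition at 4 °C relative to protein alone at 4 °C.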